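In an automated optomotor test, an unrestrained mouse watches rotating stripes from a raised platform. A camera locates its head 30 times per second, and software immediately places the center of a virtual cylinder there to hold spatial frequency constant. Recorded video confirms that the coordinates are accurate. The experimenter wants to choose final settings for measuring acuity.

Why might immediate recentering fall short?

Sudden shifts expand the stripes on one side, resembling an approaching object. The mouse may recoil, moving the cylinder and startling itself again.

What should replace it?

Deliberately slow the center by averaging the latest 20 head positions. Stripe rotation and scored head angles bypass this average.

How is the final window chosen?

Support for that number is informal, and recordings cannot react, so log head and center positions with live mice. Lengthen the window until alternating shifts and jerks disappear, then hold it constant across groups.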